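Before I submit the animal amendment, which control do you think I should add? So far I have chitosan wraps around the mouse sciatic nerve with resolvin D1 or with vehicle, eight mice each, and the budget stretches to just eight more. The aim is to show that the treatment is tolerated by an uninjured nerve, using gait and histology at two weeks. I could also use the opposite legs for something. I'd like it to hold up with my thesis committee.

Add eight sham-operated mice, with the nerve exposed and mobilised identically but left unwrapped. Both current groups receive chitosan, so without a sham, damage from the wrap could make them look equally well tolerated.

- Use the opposite nerves as untouched histology references. Operating on those legs would compromise your gait comparison.
- Record baseline gait, then test at days 3, 7 and 14 to catch transient deficits.
- Randomise all three groups across surgery days and score blind.
- Define acceptable limits for gait, myelin damage and fibrosis in the amendment, and report confidence intervals, because a nonsignificant difference alone won't convince your committee of tolerability.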